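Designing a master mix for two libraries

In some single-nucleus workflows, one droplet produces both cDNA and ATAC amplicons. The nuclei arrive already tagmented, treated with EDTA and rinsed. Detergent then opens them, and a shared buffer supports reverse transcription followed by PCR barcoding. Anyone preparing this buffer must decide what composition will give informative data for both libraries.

Combine 4 mM MgCl₂ with 1 µM decoy duplex that the primers cannot copy and 0.5 µM adapter-complementary oligonucleotide carrying a 3′ block. These are in-droplet concentrations, and everything goes in before encapsulation. Without the additives, 4 mM yields more RNA than 2 mM but puts proportionally fewer ATAC reads in peaks. Rinsing seemingly leaves behind Tn5, which resumes cutting, and adapters, which misprime. Sequestering them largely restores peak enrichment without sacrificing transcripts. Few tissues have been examined, so compare both modalities on split samples when adopting this recipe.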